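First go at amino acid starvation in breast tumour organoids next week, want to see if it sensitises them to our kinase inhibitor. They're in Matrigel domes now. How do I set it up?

I'd keep them in Matrigel and start by restricting one amino acid, crossed with a dose range of your inhibitor. Leucine is a reasonable first choice unless your pathway points to another.

Order the dropout base now, ideally amino acid free DMEM/F12 that you can reconstitute, because Advanced DMEM/F12 already contains amino acids. Add your usual supplements, and make the control from the same base with leucine restored. Use recombinant factors instead of conditioned medium, and dialysed serum if you need serum at all. If you choose glutamine, leave out GlutaMAX too.

Split the organoids into small, even fragments and seed a few hundred per 5 to 10 µl dome in a 96-well plate, filling the outer wells with PBS. After two or three days in normal medium, wash three times with warm dropout base for about ten minutes each, since the gel holds on to amino acids. Add 100 µl of test medium per well.

Use next week as a pilot, comparing 100%, 10%, 1% and 0% of normal leucine, each with vehicle or inhibitor near its IC50, in triplicate with matched DMSO. Include your usual medium to check that the new base is tolerated. Starve overnight, add drug in fresh test medium for 72 hours, then image and read with CellTiter-Glo 3D. Read a spare plate when dosing to help distinguish arrest from cell loss.

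Set up some larger domes to blot for ATF4 after about six hours of starvation, with and without drug, as several kinase inhibitors activate or inhibit GCN2 directly. If starvation changes neither ATF4 nor growth, suspect carryover and try suspension in 2 to 5% Matrigel on low attachment plates.

Then choose a leucine level that reduces growth by about 20 to 30% and run an eight-point drug curve on three separate passages. Normalise each curve to vehicle in the same medium, and compare growth rate corrected responses, because slower growth alone can shift an IC50.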